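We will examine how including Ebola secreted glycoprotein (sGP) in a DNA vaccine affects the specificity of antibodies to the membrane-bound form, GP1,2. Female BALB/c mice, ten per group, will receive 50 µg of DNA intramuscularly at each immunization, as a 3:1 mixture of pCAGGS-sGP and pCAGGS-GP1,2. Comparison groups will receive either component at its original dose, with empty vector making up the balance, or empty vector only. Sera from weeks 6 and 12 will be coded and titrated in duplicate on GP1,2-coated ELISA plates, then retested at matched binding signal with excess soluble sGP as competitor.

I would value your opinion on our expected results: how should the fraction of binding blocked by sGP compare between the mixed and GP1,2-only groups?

I start from what the proteins share. sGP and GP1,2 have the same first 295 or so residues, but GP1,2 also presents the mucin-like domain and GP2. Abundant sGP should preferentially expand B cells recognizing shared epitopes, whereas GP1,2 alone should elicit many antibodies that sGP cannot bind.

Could co-delivery change the antigen doses? The plasmids might compete for uptake or expression, but the empty vector matches total DNA and promoter load, and GP1,2 plasmid stays at 12.5 µg. Its backbone also roughly matches the CpG stimulation. Any remaining expression difference should mainly affect titre, which matching the binding signal largely handles. To mimic your effect, it would have to reorder epitope preference, which seems unlikely.

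I also wonder what the plate does besides holding antigen. Adsorption can partly unfold GP1,2, exposing epitopes that folded sGP cannot compete for. That could lower maximal blocking, but it would have to destroy most shared epitopes to erase the contrast, and ordinary coating should leave plenty. Competitor sticking to the plate could similarly mask inhibition, but should be minor in properly blocked wells.

I therefore expect a substantially larger fraction of binding to be blocked by sGP in the mixed group, probably a majority, against a small fraction in the GP1,2-only group. This should hold at both weeks 6 and 12. Any GP1,2 binding in sGP-only sera should be almost fully blocked, confirming that the competitor is in excess, while vector-only sera should give too little signal for a meaningful fraction.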